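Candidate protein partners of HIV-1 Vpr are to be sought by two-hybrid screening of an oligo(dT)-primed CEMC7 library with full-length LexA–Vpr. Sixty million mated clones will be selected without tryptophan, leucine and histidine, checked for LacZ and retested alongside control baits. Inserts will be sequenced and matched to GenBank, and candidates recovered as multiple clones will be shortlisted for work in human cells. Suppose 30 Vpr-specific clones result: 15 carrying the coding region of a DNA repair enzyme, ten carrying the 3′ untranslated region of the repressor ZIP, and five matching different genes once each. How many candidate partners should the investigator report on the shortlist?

Two groups meet your multiple-clone rule, but it matters what protein each plasmid actually makes. A two-hybrid screen detects the polypeptide fused to the activation domain, whereas a GenBank match identifies the nucleic acid that the insert came from. Oligo(dT) priming starts at the poly(A) tail, so incomplete cDNAs often contain only 3′ untranslated sequence. Your ten ZIP clones lie downstream of ZIP's stop codon and, as described, encode none of the ZIP protein. Yeast will instead translate from the activation domain into the insert until it meets a stop, usually producing a short artificial peptide.

Such a peptide can bind Vpr, activate both reporters and pass the control baits, so specificity does not rescue the assignment. Nor does recovering it ten times, since the clones could be siblings from library amplification or overlapping inserts encoding the same peptide. The assignment would change only if full sequencing revealed in-frame ZIP coding sequence, or showed that this stretch encodes part of a real protein from an overlapping gene or alternative transcript. Translating each insert from its vector junction will check that, but nothing given so far supports it.

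The repair enzyme clones could in principle have a related problem if they were fused out of frame. That is much less likely for 15 specific clones carrying a coding region, particularly if they have different start points, and the same junction reads will confirm it.

You should report one candidate partner, the DNA repair enzyme, and take it into human cells once the frame is confirmed. List the ten ZIP clones separately as untranslated-region hits that probably encode an artificial Vpr-binding peptide and provide no evidence of binding to ZIP protein. The five single hits do not meet your shortlist criterion.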